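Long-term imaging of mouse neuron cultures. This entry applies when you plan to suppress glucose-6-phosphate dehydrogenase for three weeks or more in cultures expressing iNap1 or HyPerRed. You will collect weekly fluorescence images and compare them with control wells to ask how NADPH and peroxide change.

1. Pilot the final week first. These sensors appear, anecdotally, to go dark in older fly neurons with similar knockdowns while controls fade less. That is not established in mouse cultures, but it would defeat age matching.

2. Reserve wells for a late damage stain, such as 4-hydroxynonenal, so that the endpoint does not depend on a sensor.

3. Image knockdown, control and sensorless wells with identical settings to establish background. Suspect failure if both sensors dim, because oxidation should raise HyPerRed while lowering iNap1 excited at 405 nm.

4. Test responsiveness, since visible protein may not work. Start by trying the recipe that works in digitonin-permeabilized fly larval eye discs. For iNap1, add 100 µM cumene hydroperoxide, then 40 µM NADPH. For HyPerRed, add 600 µM H2O2, then 10 mM pyruvate.

5. Repeat in spare wells for each group and age, because every comparison needs working sensors on both sides.

6. Keep the schedule if both groups exceed background and respond. Otherwise, log the failed wells as unmeasurable and image younger cultures.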